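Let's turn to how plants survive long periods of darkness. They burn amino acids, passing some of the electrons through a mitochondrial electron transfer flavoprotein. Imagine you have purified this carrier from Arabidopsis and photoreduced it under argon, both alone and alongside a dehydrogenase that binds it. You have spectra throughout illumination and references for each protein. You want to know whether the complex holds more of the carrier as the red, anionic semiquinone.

Count the unpaired electrons directly, in both conditions. Freeze equally illuminated samples and take them to the electron paramagnetic resonance spectrometer. Keep the power below saturation, keep every setting the same, integrate each signal twice, and read its concentration from standards of known spin content. Run the resting carrier and the illuminated dehydrogenase too, because either could contribute a signal. Those counts are the basis of your answer.

Why go to that trouble when you already own spectra? Because a partner can do two things at once. It can favor the radical, and it can make each radical absorb less light. Your references describe the unbound carrier, so the fit may miss much of the gain.

We know this from a single protein pair, and your plant proteins may behave differently. To find out, make the semiquinone beforehand by anaerobic dithionite titration, then add the dehydrogenase alone. Does the mixture absorb less near 377 nm than its parts predict after dilution? If so, and the spins survive while the dehydrogenase stays oxidized, binding is the likely explanation.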